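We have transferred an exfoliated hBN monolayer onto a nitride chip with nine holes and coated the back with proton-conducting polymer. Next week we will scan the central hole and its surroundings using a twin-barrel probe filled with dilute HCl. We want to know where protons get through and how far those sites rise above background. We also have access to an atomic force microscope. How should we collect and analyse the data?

A pixel gives steady current whenever protons have a complete path from probe to polymer, and part of that path can run sideways. The hollow under a wrinkle can link supported crystal to a hole micrometres away. Using all the nitride area as background could therefore overstate it, while deleting bright lines as leaks could remove sites you want to find.

1. Confirm that the scanned region is one layer thick. Extra layers suppress the current, and by four you should expect none.
2. Map height and adhesion now that the polymer is on, because coating introduces wrinkles. Take in all nine holes, since an outer one could serve a wrinkle in your frame. Look for ridges several nanometres high and tens wide.
3. Choose background pixels only where the crystal lies flat on nitride, well away from ridges and hole edges. Expect roughly 10 fA.
4. Let each reading settle, for instance by dwelling 500 ms and averaging the closing 100 ms. Compare barrel-to-barrel currents at bright and dark pixels to rule out uneven wetting.
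5. Register the current map to the morphology, and give this the most care. Trace each active line on the support. If it follows a wrinkle to any hole, keep it as likely channel transport. Its apparent width will be about that of the meniscus. If there is no link, look for a leak or damage.
6. Build five histograms of log current: flat support, wrinkles on support, wrinkles over the hole, rim, and featureless crystal over the hole. Wrinkles and rims can be bright without defects, as strain appears to ease crossing.

Run bare polymer as a control, which should give much larger currents, and thick hBN, which should be silent.

You may find no active supported lines. Observations of them are few, water in the channel is an inference, and neither their range nor their typical current is established.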